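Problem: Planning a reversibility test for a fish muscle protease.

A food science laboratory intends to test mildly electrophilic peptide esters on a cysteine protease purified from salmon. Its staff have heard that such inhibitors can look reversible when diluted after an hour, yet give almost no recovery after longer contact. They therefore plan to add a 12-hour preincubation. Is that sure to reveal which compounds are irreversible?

No, although it is a cheap and sensible precaution. With human cathepsin L, some α,β-unsaturated esters abolish activity within half an hour, allow recovery when diluted at 1 hour, and allow next to none at 12. Comparing the two times exposes that lasting inhibition. The timing varies with enzyme and compound, however: cathepsin B still recovers from the same series at 12 hours. For a salmon protease, 12 hours is an opening guess.

Verify that protease and esters tolerate the wait. After each preincubation, dilute 100-fold into substrate near five times Km, and divide the settled rate by that of a vehicle control stored equally long. Include reversible and irreversible reference inhibitors each time.

A decline alone cannot establish irreversibility, since cathepsin L shows one with a reversible aldehyde too. Extended dialysis and mass spectrometry of the late sample may resolve it, with irreversibility requiring that activity stay away and the adduct remain.

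Run both times, describe high, unchanging recovery as reversible over 12 hours, and withhold a label from any declining compound until it has had those checks.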